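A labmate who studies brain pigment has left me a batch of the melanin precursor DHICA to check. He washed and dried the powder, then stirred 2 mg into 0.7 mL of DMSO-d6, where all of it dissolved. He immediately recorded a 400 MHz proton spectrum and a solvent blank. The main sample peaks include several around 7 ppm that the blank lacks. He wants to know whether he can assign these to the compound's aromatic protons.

I should assign these peaks from the existing spectrum, using the blank and the expected shifts and integrals as usual.

An aromatic signal near 7 ppm would make me hesitate if this were a first extract of washed neuromelanin. Only about a twentieth of that material goes into DMSO, so loosely held traces from the solid become disproportionately visible. There I would extract the pellet repeatedly and measure diffusion before believing the peak.

Here, though, the full 2 mg went into solution. Nothing was left behind to skew the proportions, and an impurity that was a trace in the powder is still a trace in the tube. DHICA also has aromatic protons of its own that should be readily visible.

So I'll mark residual DMSO near 2.5 ppm and water near 3.3 ppm, integrate the main peaks, and compare their positions and ratios with a reference spectrum in the same solvent. HSQC can settle any ambiguous assignment. If the pattern matches, I'll tell him the aromatic assignments stand and note any small extra peaks as possible impurities.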